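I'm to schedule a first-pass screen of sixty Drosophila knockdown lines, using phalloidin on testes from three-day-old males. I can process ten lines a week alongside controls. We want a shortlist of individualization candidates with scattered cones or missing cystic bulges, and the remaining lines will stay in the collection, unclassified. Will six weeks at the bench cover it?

I'd be judging a process by an intermediate, which gives me pause. Tidy cones and big bulges, even in fertile males, can hide failure in about half the cysts. A verdict of normal takes electron microscopy of mature cysts, scoring enclosure and cytoplasm removal separately.

But that trap requires me to trust a pass, and we draw no conclusion from passes. Visible disruption is a sound reason to nominate a candidate, and finding it is what this stain does well.

So the ordinary schedule stands. I'll stagger the crosses, stain ten lines a week for six weeks, and hand over those with disrupted cones or bulges.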